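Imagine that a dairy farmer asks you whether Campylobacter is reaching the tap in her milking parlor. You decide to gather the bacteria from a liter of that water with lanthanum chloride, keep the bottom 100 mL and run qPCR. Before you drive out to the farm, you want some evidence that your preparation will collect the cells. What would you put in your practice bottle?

Most of you would spike autoclaved water. But lanthanum can succeed there and enrich nothing in non-autoclaved tap water. So spike her water, as drawn, and run duplicate liters with and without 20 mM sodium bicarbonate before the 0.2 mM LaCl₃. The gain varies by species, and for Campylobacter you'll have to find out. Measure floc and supernatant, multiply by their volumes and calculate the floc's share. If lanthanum alone beats 60%, keep it. If bicarbonate clearly raises a share near 10%, use it. If neither suffices, choose another method.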